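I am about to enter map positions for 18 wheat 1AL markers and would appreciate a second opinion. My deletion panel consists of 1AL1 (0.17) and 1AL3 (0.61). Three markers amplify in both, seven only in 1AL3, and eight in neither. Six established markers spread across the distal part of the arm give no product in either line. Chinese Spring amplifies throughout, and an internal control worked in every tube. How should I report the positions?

Report them by the ordinary rule. A band misleads when a line still carries sequence from its supposedly deleted segment, as with 1AL6, which keeps some markers that 1AL3 has lost. Your panel is 1AL1 and 1AL3, and its losses are nested: everything missing from 1AL3 is also missing from 1AL1, and your distal controls are absent from both.

Place the three markers between the centromere and 0.17, the seven in 0.17–0.61, and the eight in 0.61–1.00. You need no additional lines before entering them.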